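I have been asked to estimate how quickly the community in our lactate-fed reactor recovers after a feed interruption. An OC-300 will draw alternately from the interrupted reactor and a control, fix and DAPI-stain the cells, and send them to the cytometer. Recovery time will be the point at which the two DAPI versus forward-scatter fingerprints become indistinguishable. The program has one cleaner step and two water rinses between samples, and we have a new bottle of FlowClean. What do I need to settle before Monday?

Ordinarily I would connect the bottle as supplied, since it is sold ready to use. But neat FlowClean, and even 10%, can distort DAPI fingerprints, probably because protease and detergent survive two rinses and attack the next sample. I could end up timing a wash artefact. Neat cleaner also removes cells little better than water.

So I will make it 1%: 5 mL in 495 mL ultrapure water. After every measurement it goes through the ports, syringe, chambers and tubing, right up to the cytometer, followed by both ultrapure rinses.

I should still expect about 1–4% carryover, nowhere near 0.1%. A population apparently returning at a few percent of its control concentration might simply come from the previous draw, so I cannot call that recovery.

The support for this dilution is narrow, so I will first alternate culture and water through the whole workflow for about ten pairs. Percent carryover is 100 × blank concentration / preceding sample concentration. I also need fingerprints to match hand-prepared and water-washed samples within replicate variation. Then I can start on recovery time.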